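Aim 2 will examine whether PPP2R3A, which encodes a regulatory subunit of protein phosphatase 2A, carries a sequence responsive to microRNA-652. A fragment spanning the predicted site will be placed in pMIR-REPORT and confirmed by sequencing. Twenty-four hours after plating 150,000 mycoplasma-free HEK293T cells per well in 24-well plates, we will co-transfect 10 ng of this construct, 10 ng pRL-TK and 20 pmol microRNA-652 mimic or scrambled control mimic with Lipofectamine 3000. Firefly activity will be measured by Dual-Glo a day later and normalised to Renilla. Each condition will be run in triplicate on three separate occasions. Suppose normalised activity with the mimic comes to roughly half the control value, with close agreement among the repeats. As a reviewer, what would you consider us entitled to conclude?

Let's start with the amounts. We have 20 pmol of mimic in roughly 0.5 ml, or about 40 nM, against roughly 2 fmol of reporter plasmid. With so little plasmid, we are unlikely to swamp the silencing machinery with target or make the promoters compete seriously. The mimic is abundant enough to compete with endogenous microRNAs, but the scrambled control imposes a similar load. Because reporter and mimic arrive together, we also have no old luciferase to clear, and a day is enough.

Could the ratio halve without involving our insert? General changes in cell number, delivery or translation should largely cancel against Renilla. We would need a selective halving of firefly or a doubling of Renilla. A given seven-base seed match occurs about once in 16,000 bases, so roughly 2,000 bases of reporter transcript give us about a one-in-eight chance of an accidental site. Most of that is coding sequence, where sites usually act weakly. Indirect effects on the two different promoters could also shift the ratio, though a twofold shift is less likely than repression through the predicted site. Raw Renilla readings will help us check.

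We can therefore conclude that microRNA-652 reproducibly represses this reporter, most probably through a responsive sequence in the PPP2R3A fragment. As a reviewer, I would accept that as support for the aim, and ask for an empty vector and a seed mutant before we claim direct action at that exact site. Regulation of endogenous PPP2R3A at natural microRNA levels remains a separate question.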